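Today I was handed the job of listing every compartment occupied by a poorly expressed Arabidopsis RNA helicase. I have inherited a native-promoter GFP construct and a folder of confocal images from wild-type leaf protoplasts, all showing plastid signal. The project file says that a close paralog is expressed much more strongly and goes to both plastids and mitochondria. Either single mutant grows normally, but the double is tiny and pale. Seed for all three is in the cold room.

My first thought is to turn up the laser and call it plastid-only if nothing else appears. But the mutants suggest redundancy, and the abundant partner has an extra compartment. With that paralog present, a mitochondrial pool of my helicase could stay invisible even when the plastids saturate. I need to vary the genetic background.

1. I will sow the paralog's single mutant and verify that it is a knockout. The double is too sick to interpret cleanly.
2. I will transfect the native-promoter construct into knockout and wild-type protoplasts in parallel. This comparison matters most, because it looks for a hidden pool while leaving the promoter alone.
3. I will put a UBIQUITIN10-driven version into wild type to ask whether abundance limits detection.
4. I will stain mitochondria, use the tagged paralog as my positive control, and set thresholds from dye-only cells of each genotype.
5. About 24 hours after transfection, I will image both genotypes at the same settings, exposing for mitochondria. I will judge overlap in single sections, since projections can fake it, and record the fraction of positive cells per preparation.

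If mitochondria light up in the knockout and with the strong promoter, I have support for targeting. If only overexpression shows them, I must allow for mistargeting. Either way, I will list each location with its conditions, since a mutant cannot tell me how much is there in wild type.

I should also measure the helicase transcript in the knockout for compensatory induction, and seek support from wild-type mitochondrial proteomics or compartment-specific complementation. A dark stable native-promoter line would exclude nothing.

The evidence for this approach is qualitative and narrow, so I would like to confirm any new signal with a second allele or by restoring the paralog. The mechanism is unknown, and I won't call it import competition.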